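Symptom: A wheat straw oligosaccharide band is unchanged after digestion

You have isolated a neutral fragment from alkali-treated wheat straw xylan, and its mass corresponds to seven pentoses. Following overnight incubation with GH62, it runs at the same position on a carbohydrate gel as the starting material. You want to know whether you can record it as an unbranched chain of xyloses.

Explanation: You cannot record that yet. Arabinose and xylose have the same mass, and an unchanged band does not show that arabinose is absent. Single arabinoses on consecutive xyloses can protect each other from GH62, even in a lengthy reaction with abundant enzyme. In acidic fragments, a neighbouring glucuronic acid can do the same. GH51 can still cleave in both arrangements, so changing the enzyme is more informative than raising the dose.

What to do:

1. Write down the plausible structures. For each branch, ask how it is linked, whether another sugar covers it, and whether the xylose on either side is occupied.
2. Mark exposed arabinoses with unoccupied neighbours as likely GH62 targets. For crowded candidates, expect a stationary band and little or no free arabinose.
3. Incubate one fresh portion with GH62 and another with GH51. Give both enzymes a known substrate with a lone arabinose too, and replace any enzyme that fails to cut it.
4. Run the products next to undigested fragment. Use that lane to judge movement, since branched sugars do not run according to residue count.
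5. Interpret the lanes together. If only GH51 moves the band, suspect adjacent substitutions. If both now do, suspect isolated arabinose and a failed first digest. If neither does, the fragment may lack arabinose or carry it under a cap. Probe for a xylose cap with a suitable GH3 xylosidase, bearing in mind that nearby branches might obstruct it.
6. Match the fully stripped product to a linear ladder to find the backbone length. Settle positions and linkages by tandem mass spectrometry or NMR.

Limits: This behaviour is documented for few enzymes on short, alkali-treated fragments, and other groups' findings are mixed. Confirm it with your own enzymes on authentic isolated and adjacent arabinose standards before relying on the assignment.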